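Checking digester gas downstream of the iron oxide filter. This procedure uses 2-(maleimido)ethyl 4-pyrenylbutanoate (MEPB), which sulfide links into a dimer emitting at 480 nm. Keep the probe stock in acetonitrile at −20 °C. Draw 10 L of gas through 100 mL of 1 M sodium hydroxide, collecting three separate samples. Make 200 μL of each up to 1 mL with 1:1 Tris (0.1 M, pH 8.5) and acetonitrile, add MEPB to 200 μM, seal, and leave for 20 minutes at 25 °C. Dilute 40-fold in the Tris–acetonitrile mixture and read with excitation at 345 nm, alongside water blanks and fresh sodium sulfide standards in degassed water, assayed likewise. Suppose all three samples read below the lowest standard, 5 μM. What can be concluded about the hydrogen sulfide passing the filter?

Taken at face value, less than 5 μM in 100 mL means less than 0.5 μmol in 10 L of gas, or roughly 1 ppm. That assumes the trap liquid behaves like your standards in water.

The main difficulty is its alkalinity. Each aliquot initially represents 200 μmol of hydroxide, against only about 40 μmol of Tris, most of which is already in the basic form. Unspent trap liquid would take the assay above pH 13, rapidly opening the maleimide and cleaving the ester that holds the pyrene. Little dimer would form or survive, however much sulfide was present, while the standards would work perfectly.

Carbon dioxide changes this without reliably rescuing it. Ten litres of typical digester gas contains roughly 120–180 mmol, against 100 mmol of hydroxide, so much or all of the trap may become carbonate and bicarbonate. That would still overwhelm the Tris, plausibly giving a pH around 10, where maleimide hydrolysis remains fast. If enough carbon dioxide dissolved to bring the pH near 8, the trap would instead retain H₂S less well.

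You therefore cannot conclude that H₂S is below 1 ppm or that the filter works, because these readings could well be false negatives. Measure the used trap's pH and spike an aliquot with sulfide to test recovery. For a repeat, use less gas and a backup trap, bring the aliquot to pH 8.5 in a closed vessel before adding probe, and prepare standards in the same matrix. An H₂S detector tube on the outlet would give a quick independent answer.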